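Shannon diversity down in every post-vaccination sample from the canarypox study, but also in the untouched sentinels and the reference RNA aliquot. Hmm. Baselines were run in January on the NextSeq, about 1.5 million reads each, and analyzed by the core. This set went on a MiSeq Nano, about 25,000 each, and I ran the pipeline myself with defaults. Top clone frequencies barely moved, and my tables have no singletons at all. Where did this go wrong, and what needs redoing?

The drop is almost certainly technical, since vaccination can't change your reference RNA. There are two likely contributors:

- Sequencing depth is the main suspect. With 60-fold fewer reads, you miss much of the rare tail, which lowers Shannon diversity while leaving the top clones about where they were.
- Filtering probably made it worse. Shallow sequencing of a diverse repertoire should give plenty of singletons, so having none suggests a minimum clone count in your pipeline or export. If you use UMIs, check the reads-per-UMI threshold too, since it can discard most real molecules in a shallow run.

You can separate these without any bench work. Get the January reference FASTQs and the core's exact commands, software version and germline reference. Subsample to 25,000 reads, then run that through both pipelines. The fall from the original value under the core's settings is the depth effect, and the gap between pipelines is the analysis effect. Then put your MiSeq reference through the core's pipeline. If it matches the subsampled January reference, your libraries are probably fine.

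Here is what I'd redo:

- Reprocess both sets from raw reads with one pipeline, trimmed to matching read lengths and keeping singletons. Downsample to a common UMI count, or productive read count if you have no UMIs. This may be enough for following large expansions.
- If diversity or rare clones matter, resequence the existing post-vaccination libraries on the NextSeq at about 1.5 million reads each. Include the reference, sentinels and a few January libraries, checking for index clashes first.
- Remake libraries only if the reference still disagrees at matched depth and settings. In that case, check RNA input and integrity, then prepare paired baseline and post-vaccination samples together.

Hold off interpreting a vaccine effect until the reference agrees across runs, and use the remaining change in the sentinels as the background your vaccinated group has to exceed.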